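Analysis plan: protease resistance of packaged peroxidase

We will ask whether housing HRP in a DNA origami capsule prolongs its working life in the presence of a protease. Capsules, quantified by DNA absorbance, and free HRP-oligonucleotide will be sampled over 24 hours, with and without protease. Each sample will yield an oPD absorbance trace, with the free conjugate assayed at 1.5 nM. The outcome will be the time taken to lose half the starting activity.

Working concentrations will be fixed from measured activity before the time course begins. Loaded origami can be roughly fivefold slower or tenfold faster than free enzyme, with results varying across laboratories, designs and assay conditions. Using 1.5 nM for both arms could leave the capsule signal too near the blank to follow its decay, or too fast for an initial slope. Either would spoil the half-life estimate.

1. Carryover. Capsules without capture strands will undergo the full loading and purification procedure. Appreciable activity in them will trigger further purification of the samples.

2. Calibration. One plate will hold loaded capsules from 0.15 to 60 nM, including 1.5 nM, alongside free conjugate mixed with capsules lacking capture strands. Substrate, pH, salts and solvent will match the main assay.

3. Activity ratio. We will subtract blanks from initial slopes and retain the range in which slope is proportional to concentration. The ratio r will be slope per mole of capsules divided by slope per mole of conjugate. It combines loading with enzyme speed, so it will be reported as activity per capsule.

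4. Quantities. Capsules will be assayed at 1.5/r nM. For illustration, r = 0.25 would require 6 nM, whereas r = 3 would require 0.5 nM. We will confirm readable colour over the planned interval, then prepare enough for all time points, repeats and purification losses.

5. Time course. Treated and untreated capsules will be aliquots of the calibrated batch and will therefore be matched by origami concentration. Both arms will receive the same protease concentration. Each treated slope will be divided by its untreated counterpart at that time, and the halfway time estimated from the resulting curve.

We will conclude that packaging extends working life if the confidence interval for the capsule-to-free ratio of halfway times lies wholly above one. Otherwise, we will report that protection was not demonstrated.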